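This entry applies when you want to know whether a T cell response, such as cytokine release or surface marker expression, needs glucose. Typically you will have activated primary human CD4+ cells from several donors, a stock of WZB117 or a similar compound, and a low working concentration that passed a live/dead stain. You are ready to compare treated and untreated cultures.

The working concentration was approved without measuring respiration. WZB117 can reduce these cells' oxygen consumption (OCR) from 1 µM upward, far below the roughly 100 µM needed to halt glycolysis. Published experience is mixed, so verify this locally.

1. Record OCR and acidification (ECAR) in glucose-free medium with glutamine, which sustains respiration.
2. Inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM inhibitor and watch for 25 minutes. Never skip this stage, because it exposes effects unrelated to glucose import.
3. Bring glucose to 1 g/L to start glycolysis, then 2-deoxyglucose to 4.5 g/L to confirm the signal. Compare matching times, since glucose itself depresses OCR.
4. Compute 1 − (drug ECAR rise/vehicle ECAR rise), and pre-glucose OCR/baseline OCR relative to vehicle, because selectivity depends on both.
5. Approve only strong glycolytic inhibition with respiration and viability inside the vehicle range across donors. Repeat with your own medium and exposure time, since serum and glucose may alter potency.
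6. Expect that no concentration may qualify. Use glucose withdrawal and add-back in that case, because a drug affecting both pathways cannot distinguish them.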